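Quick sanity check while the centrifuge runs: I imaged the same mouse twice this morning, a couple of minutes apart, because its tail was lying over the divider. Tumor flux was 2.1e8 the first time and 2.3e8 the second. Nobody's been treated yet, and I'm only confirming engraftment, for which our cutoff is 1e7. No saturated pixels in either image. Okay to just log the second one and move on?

Yes, log the second one and move on. A difference of about 10% is normal with repositioning and a couple more minutes of luciferin uptake, and both readings are more than 20 times your cutoff. Record 2.3e8 with a note that you reimaged because the tail was over the divider.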